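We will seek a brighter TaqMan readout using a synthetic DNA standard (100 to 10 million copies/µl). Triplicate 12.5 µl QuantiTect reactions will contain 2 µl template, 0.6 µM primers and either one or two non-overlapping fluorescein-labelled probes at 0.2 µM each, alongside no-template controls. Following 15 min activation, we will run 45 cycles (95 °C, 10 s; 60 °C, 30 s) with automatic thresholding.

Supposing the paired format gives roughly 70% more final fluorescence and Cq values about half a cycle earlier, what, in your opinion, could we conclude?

TaqMan fluorescence arises when the polymerase cleaves a bound probe during extension. Two non-overlapping probes can release up to twice as much fluorescein per amplicon, so the signal reaches a given threshold sooner. A 1.7-fold gain predicts an advance of roughly 0.8 cycle at a fixed threshold, and half a cycle is reasonable with automatic thresholding.

Could cleaving the extra probe hinder copying? Any loss would compound: a fall from 2.0-fold to 1.9-fold per cycle would delay a Cq of 25 by roughly two cycles, overwhelming the brightness advantage. An earlier Cq so close to the predicted value leaves little room for a meaningful penalty, and the dilution series already supplies the slopes for reporting efficiency.

With clean no-template controls, you can conclude that the second probe gives about 70% more signal while amplification remains essentially intact. The half-cycle advance is the expected consequence of more fluorescence per copy, and the paired format delivers the brighter readout you wanted.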